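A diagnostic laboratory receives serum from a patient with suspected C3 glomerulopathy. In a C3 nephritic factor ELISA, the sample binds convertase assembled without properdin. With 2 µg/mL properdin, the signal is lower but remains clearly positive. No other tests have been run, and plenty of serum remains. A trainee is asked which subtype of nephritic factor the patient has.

**1. What can the trainee conclude now?**

The trainee can report the binding values, but the subtype is undetermined. Staying positive does not prove independence, because 2 µg/mL is below circulating levels and properdin-inhibited antibodies often still bind there. Nor does the drop prove inhibition. As a rough guide, an inhibited antibody may lose half its signal and an independent one a fifth, but these are not validated thresholds.

**2. Which experiment decides the subtype?**

A functional comparison decides it. Mix the sample 1:1 with normal serum, form convertases on rabbit erythrocytes while C5 is blocked, and develop lysis separately. Collect time courses with and without the properdin inhibitor Salp20 at 6.25 µg/mL of undiluted serum.

Average lysis after the controls reach background, near 30 and 40 minutes with properdin and 50 and 60 minutes without it. Divide by the corresponding normal pool average from that run. Give each condition its own cutoff, three standard deviations above the mean healthy donor ratio, after checking for outliers.

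An independent antibody passes both cutoffs. A dependent antibody passes only with properdin, whereas an inhibited one passes only when it is blocked. Verify this using purified immunoglobulin in normal and properdin-depleted serum, comparing the strength of activity because inhibited antibodies may work weakly in normal serum once purified.

**3. How can the ELISA support that answer?**

Assemble convertases across a properdin series that includes zero and 0.5–4 µg/mL, ideally extending until binding falls below half. Remove the sample's C3b-only background, express signals relative to zero properdin, and fit a three-parameter logistic curve. Compare the half-maximal inhibitory concentration and its confidence interval with local, functionally typed references. A lower value favors inhibition, but experience is limited, so borderline values must be resolved by function.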